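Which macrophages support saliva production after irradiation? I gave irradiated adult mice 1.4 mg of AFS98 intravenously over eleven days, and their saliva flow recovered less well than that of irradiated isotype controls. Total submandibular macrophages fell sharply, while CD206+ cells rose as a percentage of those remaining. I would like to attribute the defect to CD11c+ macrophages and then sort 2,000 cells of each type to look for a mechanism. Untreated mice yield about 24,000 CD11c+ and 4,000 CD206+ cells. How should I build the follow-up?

**Best answer:** First establish whether the CD206+ cells survived, because your attribution depends on it. Total counts mostly track the dominant subset, and the CD206+ percentage can rise even when most of those cells are gone.

Both subsets need CSF1R to develop, but established cells can respond unequally to short blockade. CD11c+CD206− cells are markedly depleted. CD206+ results vary between labs, from relative sparing on intravenous schedules like yours to marked loss with 3 mg intraperitoneally. Dose, route, sex, timing and gating remain untested explanations, so check your own system.

1. Confirm that your baseline yields come from age-matched mice. Irradiation may shift them, so update them from irradiated controls.
2. Budget for heavy loss of both subsets, using retained fractions of 0.05–0.2 as placeholders. At 0.1, you would recover 2,400 CD11c+ and 400 CD206+ cells per mouse.
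3. Calculate mice per replicate as required cells × safety factor ÷ treated yield, round up, and take the larger answer. A factor of 1.5 gives two and eight, so budget eight. If CD206+ retention proved to be 0.8, two mice would suffice and CD11c+ cells would be limiting.
4. Before fixing numbers, run your exact regimen in a few antibody and isotype mice, all irradiated. Divide treated by control absolute counts per gland for each subset, and recalculate. This step matters most.
5. Stain sections for F4/80 and CD163. Digestion may release CD206+ cells poorly, and imaging separates poor extraction from depletion.

If counts and imaging both confirm sparing, compare blockade with a system that removes both subsets, such as macrophage-targeted diphtheria toxin ablation. A shared saliva defect implicates CD11c+ cells without excluding a CD206+ contribution. Remember that survivors may be transcriptionally altered. If your antibody removes both subsets, it cannot tell you which one supports recovery.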